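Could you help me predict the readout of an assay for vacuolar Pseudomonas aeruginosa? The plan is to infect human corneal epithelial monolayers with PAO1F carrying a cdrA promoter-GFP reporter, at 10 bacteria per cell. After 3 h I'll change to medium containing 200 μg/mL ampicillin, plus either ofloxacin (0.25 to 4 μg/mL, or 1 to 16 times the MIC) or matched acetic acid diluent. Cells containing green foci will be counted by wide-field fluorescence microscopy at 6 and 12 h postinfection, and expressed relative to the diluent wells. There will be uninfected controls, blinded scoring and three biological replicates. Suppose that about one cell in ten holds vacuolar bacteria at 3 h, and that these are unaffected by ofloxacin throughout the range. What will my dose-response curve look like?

If the only green objects were vacuolar bacteria untouched by ofloxacin, you would get a flat line at 100%. That requires the background antibiotic to remove extracellular bacteria equally in every well, including the diluent controls.

Ampicillin will not do that. P. aeruginosa is intrinsically resistant through its inducible AmpC beta-lactamase, low permeability and efflux, and PAO1 strains typically grow at 200 μg/mL. Bacteria left after the medium change will therefore multiply in the diluent wells, keep invading and damage the monolayer. Ofloxacin becomes the only effective extracellular drug, giving partial control near the MIC and much better control at higher doses. Several hours of unchecked growth is easily enough to overwhelm a signal from one cell in ten.

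The reporter will not rescue the distinction. The cdrA promoter responds to cyclic di-GMP, which also rises in attached bacteria and aggregates, and wide-field imaging cannot reliably place a focus inside a cell. GFP lingering in killed bacteria could add some background in treated wells, but living extracellular bacteria in your denominator are the larger problem. You could see a dose response even with no vacuolar bacteria at all.

At 6 h, I would expect an apparent fall below 100% as ofloxacin rises, levelling off at the surviving vacuolar population plus residual surface signal. It would look like killing of vacuolar bacteria despite their being unaffected. By 12 h, the diluent monolayers will probably be overgrown and largely rounded or detached. Ratios may then be unscorable, or exceed 100% because ofloxacin preserves cells to count.

Replace ampicillin with an effective, poorly cell-permeant drug such as amikacin at 200 μg/mL, and check whether the name was simply miscopied. Confirm extracellular killing by plating the supernatant, and check that control monolayers remain intact. Under your assumption, the curve should then be approximately flat at 100%.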